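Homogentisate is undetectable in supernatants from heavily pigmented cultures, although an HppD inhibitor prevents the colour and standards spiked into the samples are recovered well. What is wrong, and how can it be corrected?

Most likely the assay is fine and the homogentisate has already oxidised and polymerised into pyomelanin. Colour lags behind the precursor, which can be almost gone while a culture is still darkening. The inhibitor result supports that pathway, and good spike recovery argues against analytical loss.

Sample earlier, aiming for the first visible browning. The window can be brief and varies with strain and medium, so bracket it every two to four hours from before the first colour appears. Remove cells promptly, acidify to pH 2 to 3, add about 1 mM ascorbic acid, and analyse cold or freeze at −80 °C. This preserves the remaining monomer but cannot recover it from pigment.

If levels stay low, oxidation is probably keeping pace with production. Incubate washed cells with 1 to 2 mM tyrosine at pH 6 to 6.5 for a few hours, with and without inhibitor. Should that also be negative, test an hppD deletion and its complement to confirm the pigment's origin.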